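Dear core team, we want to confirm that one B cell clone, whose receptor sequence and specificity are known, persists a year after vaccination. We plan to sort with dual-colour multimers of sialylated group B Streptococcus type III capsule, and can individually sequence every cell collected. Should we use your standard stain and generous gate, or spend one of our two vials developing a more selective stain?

Use the standard stain. You are selecting cells by a single label, and such labels often collect bystanders that get mistaken for the target. These capsules do stain extra B cells, apparently through sialic acid receptors called Siglecs. For counting, we would therefore pre-block with 10 µg/mL anti-Siglec-9 and require exactly the serotype's two colours.

However, that error needs staining to be the evidence of identity, and your evidence is the sequence. Bystanders cannot supply your clone's rearrangement, or crowd it out when every cell is read. Bring both vials, collect all the double-positive B cells, and search their sequences for the clone.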